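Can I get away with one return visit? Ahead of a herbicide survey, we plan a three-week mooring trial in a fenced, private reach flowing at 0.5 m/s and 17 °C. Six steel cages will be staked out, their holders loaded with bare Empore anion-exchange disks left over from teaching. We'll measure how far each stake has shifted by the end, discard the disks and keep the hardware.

Tampering is what most people would fear with unattended gear, but your reach is fenced. You are also leaving a delicate material exposed for a long time, which costs you data whenever the measurement requires getting it back whole. These disks can start losing integrity after about seven days in fast water, for no established reason, which is why bare ones meant for analysis get only one to four days.

Yours may well deteriorate, but they are going in the bin, and their condition can't move a stake. Load the cages as planned, record each stake's position against a fixed mark on the bank, and come back once, on day 21, to measure again.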